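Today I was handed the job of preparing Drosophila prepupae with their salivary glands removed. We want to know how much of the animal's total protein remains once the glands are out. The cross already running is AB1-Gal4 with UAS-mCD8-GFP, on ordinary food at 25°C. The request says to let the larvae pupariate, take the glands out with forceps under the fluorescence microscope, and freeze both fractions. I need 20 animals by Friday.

The detail that matters is what AB1 is driving, which is just a membrane GFP marker. The forceps do the removing, after the animals have already pupariated.

I would worry if the cross used UAS-hid. AB1 with hid leaves no surviving larvae, presumably because the driver is also active in something vital. For that job I would want GawB-derived hsp70-Gal4, unshocked and below 30°C, with moist yeast paste. Here, any extra expression merely makes another tissue green, and the larvae keep their glands for the whole time they feed. I can use the existing cross and food.

My steps will be as follows.

1. I will check a few wandering larvae for bright glands and practise on them. I will identify the glands by their paired shape, large cells and common duct as well as by fluorescence.
2. I will collect white prepupae so that all animals are at the same stage. This matters because the glands expel their glue around pupariation, which changes their protein content. A few spares will cover torn dissections.
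3. I will rinse each animal and open it in a fixed volume of cold saline, then lift out both lobes and return any attached fat body to the carcass.
4. I will inspect the remainder for gland fragments. The dissection drop goes into the carcass tube so that I keep the haemolymph protein.
5. I will freeze the fractions in paired, labelled tubes, pooling matching sets if single gland pairs fall below the assay's range.
6. I will homogenise them and measure protein against standards in the same buffer, converting concentrations to total amounts.

The fraction remaining is carcass protein divided by the sum of carcass and gland protein. I will report its mean and spread across replicates. Collection can start as soon as the first white prepupae appear.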